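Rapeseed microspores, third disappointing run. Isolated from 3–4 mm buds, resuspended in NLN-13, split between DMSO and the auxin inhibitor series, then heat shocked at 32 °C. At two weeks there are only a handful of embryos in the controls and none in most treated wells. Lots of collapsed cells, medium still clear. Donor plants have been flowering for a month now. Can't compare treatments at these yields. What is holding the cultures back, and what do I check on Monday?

My best bet is that your ageing donors are giving you few viable microspores at the right stage. Bud length shifts against stage as plants flower, and 3 to 4 mm is a wide window anyway. Older pollen in the mix can also inhibit the responsive cells. With controls this poor, you can't judge the inhibitor yet.

On Monday, sort buds from 2.5 to 4.5 mm into half millimetre classes and check each with DAPI. You want mostly late uninucleate microspores, with the nucleus against the wall, and a few early binucleates. Culture the best two classes separately. Use young racemes, ideally from plants in their first two weeks of flowering at about 10 °C by day and 5 °C at night. Sow replacements now, and meanwhile strip open flowers and pods from the old plants.

Next I'd suspect isolation damage. Keep buds and solutions cold, crush gently, and wash three times in medium with 13% sucrose, spinning at about 100 g for three to five minutes. Count and plate at around 40,000 per mL.

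Then check the heat shock and solvent. Put a logger beside the plates, aiming for a steady 32 to 32.5 °C for two to three days before moving to 25 °C in darkness. Keep DMSO at or below 0.1%, and compare it with solvent-free wells.

To separate these, stain with FDA straight after isolation and after heat shock. Low starting viability points to donors or handling, while a sharp fall to almost nothing suggests overheating or bad medium. Live cells that neither swell by day three nor divide within a week suggest wrong staging or too little heat. Many cells collapse even in good cultures, so count the dividing ones.

Hold the inhibitor series until controls yield well. If correctly staged cells still fail, make fresh filter-sterilised NLN-13, try replacing the medium after heat shock, and run a responsive line such as Topas DH4079 alongside.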